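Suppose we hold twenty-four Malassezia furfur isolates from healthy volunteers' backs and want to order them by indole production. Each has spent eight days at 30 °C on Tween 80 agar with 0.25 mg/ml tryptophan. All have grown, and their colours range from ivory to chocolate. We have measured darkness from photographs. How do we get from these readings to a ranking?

Begin with what darkens a plate. Approximately,

colour = background + amount of yeast × pigment per unit of yeast.

The last term depends jointly on strain and medium. It is highest when tryptophan provides the nitrogen and something else provides carbon, and sulfate or sulfide promotes it. Strains respond differently, so the medium's effect does not cancel when we compare them. An ivory isolate on Tween 80 agar may be a capable producer. Missing sulfur is a plausible but unproven explanation.

It follows that no arithmetic will rescue these photographs. We must replate on a supportive base, without peptone or ammonium. Our default is peptone-free mDixon, containing per litre 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar.

Next we remove background, using uninoculated plates and each isolate's tryptophan-free control. We score both colony and agar because pigment occupies both. Since saturation hides differences, we use 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, photograph on days 4 and 8, and rank where colour is still increasing.

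Paleness could still be specific to that base. We therefore give pale isolates about ten days on a second, containing per litre 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Browning here demonstrates medium dependence. Evidence is too thin to prefer either base firmly.

To remove the amount of yeast, we follow shortlisted isolates in broth for a week and calculate

(cell-free supernatant OD400 − blank OD400) / culture OD600.

Finally, pigment represents only some indoles, so we confirm by LC-MS with and without tryptophan. A low producer must grow comparably, remain pale on both bases and be low in the compounds of interest.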